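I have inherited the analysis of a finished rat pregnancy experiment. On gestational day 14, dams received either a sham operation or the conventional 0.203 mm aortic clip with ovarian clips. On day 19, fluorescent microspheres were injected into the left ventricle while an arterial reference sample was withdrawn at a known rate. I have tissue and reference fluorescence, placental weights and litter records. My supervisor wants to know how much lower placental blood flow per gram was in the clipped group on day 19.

A hasty answer would count every placenta as an independent observation and give an interval that is too narrow. The surgery was assigned to dams, so I need one value per dam.

Does the clip size complicate anything? It would if I were using these data to describe aortic flow at placement. A 0.203 mm gap nearly shuts the aorta at first, and milder tissue deficits days later probably reflect compensation. Someone wanting an immediate aortic reduction of 35–40% would have to start around 0.43 mm and calibrate with a probe. But I have been asked about placental flow on day 19, and that is exactly what was measured. The site, quantity and time all match, so the ordinary comparison with shams is right.

First, I will check the records for steady reference withdrawal and adequate signal, and subtract background fluorescence. A faulty reference would distort every value from that animal.

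Second, I will calculate each placenta's flow as reference withdrawal rate × tissue fluorescence / reference fluorescence, allowing for any dilution. With the rate in ml/min, dividing by placental weight gives ml/min per gram.

Third, I will average those values within each dam, using the same inclusion rule in both groups and stating whether only placentas of live fetuses were sampled.

Fourth, I will average the dams in each group and calculate the deficit as 100 × (1 − clipped mean / sham mean). I can obtain a confidence interval by resampling dams within groups.

Fifth, I will put fetal survival beside the flow result, because this operation can cost a large part of the litter and the remaining placentas represent the survivors.

Finally, I will report the percentage as the day 19 deficit in placental flow per gram after conventional clipping, with the gap stated. I need no further surgery to answer the question and can start the calculations today.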